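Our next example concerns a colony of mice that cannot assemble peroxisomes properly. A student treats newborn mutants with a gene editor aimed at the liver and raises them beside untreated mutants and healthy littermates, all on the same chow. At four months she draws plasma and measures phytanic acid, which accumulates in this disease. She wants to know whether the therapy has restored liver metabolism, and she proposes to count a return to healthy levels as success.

Can she read the result that simply? Ask what is being measured and where it comes from.

Had she chosen the diagnostic marker C26:0-lysophosphatidylcholine, we would have to stop her. Its level reflects phospholipid synthesis, remodeling and clearance, and possibly other organs. On the limited mouse evidence available, it can stay high for months after the liver has otherwise recovered.

But she measured phytanic acid. It comes from food, and the liver is a major site of its breakdown. Restore peroxisomes in enough hepatocytes and the plasma level should normalize. Her animals share a diet, so a difference in feed will not explain a fall. Her reading is the right one.

She therefore does the ordinary calculation. She confirms that the two control groups differ, subtracts the treated mean from the untreated mean, and divides by the gap between untreated and healthy mice. Then she adds a confidence interval. One means full rescue of this marker. Zero means that she should suspect poor correction and examine editing in the liver.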